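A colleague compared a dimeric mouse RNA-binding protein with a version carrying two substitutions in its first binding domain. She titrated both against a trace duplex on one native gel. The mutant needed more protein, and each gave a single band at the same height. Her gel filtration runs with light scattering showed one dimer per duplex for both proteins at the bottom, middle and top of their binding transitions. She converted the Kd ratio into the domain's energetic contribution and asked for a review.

Her calculation is appropriate. A Kd ratio stops reflecting a domain's contribution when the mutation also changes assembly, as can happen when a self-associating protein forms larger multimers after losing one RNA-binding surface. Her mass measurements exclude that here, because both versions remain one dimer per duplex throughout the transition. The complexes need only match in stoichiometry, and two dimers do. She should report ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] as planned, expressing both concentrations per dimer and stating the temperature and buffer. No additional experiment is required.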